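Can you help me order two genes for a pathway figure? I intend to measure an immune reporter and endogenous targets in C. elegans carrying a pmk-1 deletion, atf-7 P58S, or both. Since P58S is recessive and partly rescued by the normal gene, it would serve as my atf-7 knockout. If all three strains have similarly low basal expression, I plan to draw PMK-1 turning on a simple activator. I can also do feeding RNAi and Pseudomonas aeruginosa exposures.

Build the double mutant with a true atf-7 null. P58S is a gain of function that keeps targets low, and combining it with the kinase deletion conceals the informative result: removing ATF-7 restores basal expression in pmk-1 nulls.

Compare wild type, each single null and the double null, using two independent atf-7 nulls. Add wild-type atf-7 back to the double and confirm that expression drops again.

To confirm the behavior of your P58S stock, feed atf-7 RNAi or empty vector to mutant and wild-type L4 animals and score their progeny. Knockdown restores the mutant's reporter, showing that its product causes the defect. Verify depletion if you see no change.

Then measure endogenous targets in wild type and atf-7 nulls after 4 hours on P. aeruginosa at 25°C, with E. coli controls. Nulls retain roughly normal basal levels but lose induction. Phosphorylation by PMK-1 probably converts the repressor into an activator.

Draw ATF-7 downstream of PMK-1, repressing targets when the kinase is absent and required for their induction during infection.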